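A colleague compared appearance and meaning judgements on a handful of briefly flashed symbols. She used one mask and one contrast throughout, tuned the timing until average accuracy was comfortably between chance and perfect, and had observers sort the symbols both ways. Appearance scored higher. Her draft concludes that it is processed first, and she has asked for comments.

The conclusion is premature. One mask can hide symbols unequally, and if the worst hidden share an appearance response, seeing nothing points to that answer. Tuning average accuracy leaves this clue intact.

She should run present/absent trials, half of them blank, and calculate each observer's d′ = z(hit rate) − z(false-alarm rate) for every symbol at intermediate intervals. She should then adjust individual symbols until detection is similar, and repeat both judgements with those settings. Because this fix has little direct evidence, she should recheck detection in that run.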